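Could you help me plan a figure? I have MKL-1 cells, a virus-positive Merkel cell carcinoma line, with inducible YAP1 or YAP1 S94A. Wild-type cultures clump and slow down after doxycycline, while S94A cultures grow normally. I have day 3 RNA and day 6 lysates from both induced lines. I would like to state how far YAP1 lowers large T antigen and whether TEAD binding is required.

In virus-positive Merkel cell carcinoma cells, TEAD-binding-defective YAP1 and WWTR1 can raise T antigen expression, whereas the wild-type proteins roughly halve the transcripts. Using S94A as your baseline could therefore exaggerate repression, however normally it grows. A halving set against a hypothetical 1.5-fold rise would look threefold.

1. Make an inducible GFP line in the same vector, and repeat the experiment with induced and uninduced cultures of all three lines. Use your present samples to estimate variance and choose replicate numbers.
2. Keep your harvest days, dissociate clumps enzymatically, and confirm that only wild-type induces CCN1.
3. Calculate log2(induced/uninduced) for each line. Subtract the GFP value from the wild-type value and, separately, from the S94A value. Plot both differences and use two-sided tests.
4. Quote the wild-type difference as the repression. If S94A stays level or rises, TEAD dependence is supported, though direct repression is not established.

The rise in large T is unexplained and rests mainly on one cell line, so measure its size yourself and check that RNA and blots agree.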